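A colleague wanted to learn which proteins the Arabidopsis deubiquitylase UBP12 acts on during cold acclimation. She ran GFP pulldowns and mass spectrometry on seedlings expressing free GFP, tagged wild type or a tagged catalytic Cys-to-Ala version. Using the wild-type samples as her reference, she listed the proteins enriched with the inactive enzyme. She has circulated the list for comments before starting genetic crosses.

The samples are suitable, but wild type should also serve as a discovery bait. Used only as a reference, it can never contribute a candidate. That matters because an alanine substitution can cost a deubiquitylase its substrate binding, probably by letting free ubiquitin lodge in the active site.

Before crossing any plants, she should test each bait separately against free GFP, at twofold enrichment and a 5% false discovery rate, and merge the hits. Proteins that appear reliably with wild type and vanish with the mutant belong on that list. She can then use bait-normalised log2(mutant/wild type) to describe the hits without removing any.

This behaviour has little direct documentation and may not apply to UBP12, so she should probe her pulldowns for ubiquitin. A high-molecular-weight smear with the mutant would fit trapping. Strong mutant-specific bands at 8–17 kDa would move the wild-type-only proteins to the front of the queue. Whichever she pursues will still need independent confirmation of binding and a separate test of catalysis.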